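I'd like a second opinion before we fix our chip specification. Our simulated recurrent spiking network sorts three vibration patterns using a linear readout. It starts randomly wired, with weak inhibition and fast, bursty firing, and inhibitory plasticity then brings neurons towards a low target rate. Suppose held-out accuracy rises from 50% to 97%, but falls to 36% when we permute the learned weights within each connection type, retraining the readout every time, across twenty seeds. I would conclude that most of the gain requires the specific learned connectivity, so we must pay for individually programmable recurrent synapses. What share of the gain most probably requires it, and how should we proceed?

The gain is 47 points, yet permutation costs 61, leaving the network near the chance level of 33% and below its untrained state. That makes me suspect that shuffling does damage of its own. Twenty seeds make noise an unlikely explanation, and retraining excludes a stale readout.

What does permutation change besides which partners are strongly connected? It preserves each connection type's weight distribution but changes the total inhibition each neuron receives. Inhibitory plasticity tunes precisely that total to the neuron's own excitatory drive. After shuffling, some cells may be silenced while others fire excessively, and strong inhibition in the wrong places could erase the signal. A collapse can therefore occur even if individual synaptic values carry nothing useful about the task.

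Meanwhile, the starting network was underinhibited and bursty, and the learning rule aims at a firing rate without seeing class labels. The simplest explanation for the improvement is that it moves a random reservoir into a regime where inputs remain distinguishable. Stronger uniform inhibition, or one adjustable gain per neuron, could plausibly do the same. Finely matched inhibition might matter, but separating three patterns seems unlikely to demand it.

I expect that only a small share of the gain, possibly none, requires synapse-specific values. I am moderately confident of that, and these results cannot supply a percentage.

Before fixing the specification, I would rerun the original random networks with inhibition scaled to reach the learned firing rates, first globally and then per neuron, retraining the readout on the same seeds. The shortfall of the better version from 97%, divided by 47 points, estimates the most that individual programmability buys. If either comes close to 97%, I would specify that cheaper control.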